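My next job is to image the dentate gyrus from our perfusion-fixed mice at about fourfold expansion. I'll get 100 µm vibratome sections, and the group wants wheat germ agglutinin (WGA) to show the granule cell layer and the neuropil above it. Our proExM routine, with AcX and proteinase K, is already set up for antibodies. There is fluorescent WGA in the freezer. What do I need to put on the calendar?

First I need a pilot. Our antibody success doesn't transfer, since WGA signal is poorly retained under standard anchoring. Even a brilliant section could give a faint gel, with that loss compounding the 64-fold dilution.

The brighter route takes two more incubations. After mild permeabilization, I'll use biotinylated WGA at 16.7 µg/mL, wash, then streptavidin acrylamide at 20 µg/mL, and wash again. Each needs 20 hours at room temperature. The streptavidin supplies its own anchors, so it has to be there before I gel. I must keep free biotin out of the buffers to leave room for the dye. Then come AcX, gel, digestion and washes, a night in 6 µg/mL ATTO643 biotin, more washes and expansion.

Other labs' experience is mixed, so I want to see the loss and gain myself. Adjacent sections will get the freezer conjugate, the new route, and the new route without lectin. I'll hold imaging settings constant and check through the depth. If the conjugate shows the layers, I'll use it. If it's faint and the new route plainly outshines both, I'll book the extra incubations.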